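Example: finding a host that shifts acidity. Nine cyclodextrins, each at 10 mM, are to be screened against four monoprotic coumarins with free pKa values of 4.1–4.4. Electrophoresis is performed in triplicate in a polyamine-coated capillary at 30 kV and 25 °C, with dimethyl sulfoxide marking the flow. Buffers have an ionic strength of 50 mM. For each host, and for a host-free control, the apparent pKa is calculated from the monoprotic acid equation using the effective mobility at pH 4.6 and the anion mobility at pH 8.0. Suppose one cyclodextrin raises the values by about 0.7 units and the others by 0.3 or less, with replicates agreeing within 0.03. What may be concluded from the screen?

Let's follow a coumarin molecule into the capillary. During a run lasting minutes, it gains and loses a proton and enters and leaves the cyclodextrin many times, so its mobility reports an equilibrium average. At pH 8.0 it is essentially all anion. We might wonder about lactone opening there, but coumarins this acidic are typically 4-hydroxycoumarins, whose delocalised anions resist hydroxide attack. A short stay in mild buffer should leave them intact.

Are two mobilities enough? With a neutral host in excess, their ratio gives the ionised fraction. Because we measure both with that host present, slowing by complexation and viscosity largely cancels. At pH 4.6, our free molecules are about 61–76% ionised. A shift of 0.3 makes that 44–61%, and a shift of 0.7 makes it 24–39%. All lie on the responsive part of the curve, where a 5% error in the ratio costs roughly 0.03–0.09 units. Turning 0.3 into 0.7 would require a ratio about 40% too low, far beyond likely buffer or viscosity mismatches.

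We also assume that the protonated molecule travels with the flow marker. A charged cyclodextrin could carry it along and require another mobility term, but nothing here indicates charged hosts. With neutral ones, both the bound acid and any bound dimethyl sulfoxide remain uncharged, and the marker corrects for changes in flow over the coating.

We can conclude that this cyclodextrin is the strongest pKa shifter of the nine under these conditions, weakening the coumarins' apparent acidity about fivefold. It binds the neutral forms more strongly than the anions, by at least about that factor for one-to-one binding. The 0.7 shift applies at 10 mM host and need not be the saturation value or identify the tightest binder. A host concentration series would supply those details, but the screen has identified the host to pursue.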